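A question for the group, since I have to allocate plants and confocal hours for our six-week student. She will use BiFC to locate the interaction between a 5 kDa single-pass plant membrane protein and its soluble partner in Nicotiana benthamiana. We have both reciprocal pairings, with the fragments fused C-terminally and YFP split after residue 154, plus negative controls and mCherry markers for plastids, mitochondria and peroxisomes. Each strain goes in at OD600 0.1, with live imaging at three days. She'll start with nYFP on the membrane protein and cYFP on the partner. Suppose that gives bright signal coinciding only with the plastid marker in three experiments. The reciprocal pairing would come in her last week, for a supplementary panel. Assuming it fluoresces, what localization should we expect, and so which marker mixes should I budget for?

Three consistent experiments would make plastids the natural expectation, since the reciprocal pairing contains the same proteins and rebuilds the same fluorophore. Inoculum and imaging day are unchanged, so neither gives a reason for a shift. Chlorophyll fluorescence could mimic a plastid signal, but the negative controls should expose that. Irreversible complementation can trap a complex, though it does so in both pairings.

The swap does change what is attached to the membrane protein. At 5 kDa it has only about 45 residues, roughly half of them in the membrane, so its targeting probably depends on that helix and its short flanks. Such proteins are sorted among plastid, mitochondrial, peroxisomal and ER membranes partly by hydrophobicity, flanking charge and the length of the following sequence. Both tags are C-terminal, so the same end is covered, but they are not equivalent. The nYFP fragment is about 17 kDa and begins with an acidic stretch, whereas cYFP is about 10 kDa and begins with a lysine-rich one. Each outweighs the protein and lies close to its likely targeting signal. The soluble partner may simply follow wherever that fusion goes.

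Repeating the first pairing cannot test this, because every repeat uses the same fusion. There is consequently a real risk that the reciprocal signal will appear at mitochondria or peroxisomes as well as, or instead of, plastids. That falls short of predicting a move, since the native signal may dominate and a linker may soften the difference. However, puncta outside plastids could not be identified with the plastid marker alone, and the last week leaves little room to infiltrate again.

Plastid localization remains the best forecast, with moderate confidence and less confidence that it will be exclusive. Plants and confocal hours should cover the reciprocal pairing with all three markers, in separate mixes infiltrated on the same day.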